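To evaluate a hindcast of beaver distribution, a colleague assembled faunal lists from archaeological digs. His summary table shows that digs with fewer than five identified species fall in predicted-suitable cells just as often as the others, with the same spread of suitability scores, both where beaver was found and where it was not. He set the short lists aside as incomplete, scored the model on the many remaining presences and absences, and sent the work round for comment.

His approach is sound. Discarding species-poor sites lowers specificity when the richer sites lacking the animal lie disproportionately in predicted-suitable areas, because the easy true negatives are then thrown away. His table rules that out, since retained and discarded digs have matching predictions within each class. The cutoff has therefore not tilted the test towards favourable ground. He can report the filtered scores as planned, stating the five-species minimum, the numbers of presences and absences, and the prevalence, on which precision still depends.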